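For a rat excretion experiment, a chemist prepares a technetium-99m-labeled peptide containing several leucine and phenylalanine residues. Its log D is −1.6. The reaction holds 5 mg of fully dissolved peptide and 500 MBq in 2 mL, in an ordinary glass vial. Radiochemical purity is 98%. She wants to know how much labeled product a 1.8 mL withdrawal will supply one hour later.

The fraction lost to glass equals adsorbed mass divided by total mass. With about 5 μg of a peptide bearing hydrophobic residues, that can exceed 80%, which calls for silanized glass and carrier. This vial contains 5 mg, a thousand times more, so even 10 μg on the wall would cost only 0.2%. Activity therefore follows the liquid, and the ordinary calculation applies. Multiplying starting activity by volume fraction, purity and decay gives 500 × 0.9 × 0.98 × 0.89, or about 390 MBq. She can keep her vial and assay the syringe as usual.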